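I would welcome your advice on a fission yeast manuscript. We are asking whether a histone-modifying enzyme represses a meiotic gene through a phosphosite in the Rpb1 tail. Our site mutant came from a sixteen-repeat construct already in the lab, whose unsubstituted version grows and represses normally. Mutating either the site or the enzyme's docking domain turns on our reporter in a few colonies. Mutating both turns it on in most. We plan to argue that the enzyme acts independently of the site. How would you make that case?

I would hold that claim until you have restored the missing repeats. The native tail has about 29, so your key strain carries a substantial truncation as well as the two intended changes. A full tail may buffer their combined defect, and normal repression by the short control does not exclude that.

Have the native-length tail synthesized with the site substituted throughout, and replace the endogenous copy. Build the control, both singles and the double at each length, then score all eight strains together in independent cultures. Check whether the docking mutation already interacts with the unsubstituted short tail.

Within each length, use the single-mutant frequencies a and b to calculate a + b − ab for independence and max(a, b) for epistasis, assuming negligible background. Give confidence intervals, since weak singles make the predictions similar.

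Let the native tail determine the manuscript's claim. Epistasis there favors one pathway, however dramatic the short strain looks. Persistent synergy would help your argument, though two partly functional alleles in one pathway can also produce it. It is not known how often shortening changes the answer, so test your pair directly.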